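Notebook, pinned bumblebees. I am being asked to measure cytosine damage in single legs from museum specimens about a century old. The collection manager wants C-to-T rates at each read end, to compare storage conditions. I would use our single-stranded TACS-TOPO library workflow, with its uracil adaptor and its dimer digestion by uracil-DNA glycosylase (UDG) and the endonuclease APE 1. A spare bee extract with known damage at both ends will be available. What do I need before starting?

The damage I have to count consists of uracils, and I would be adding an enzyme that removes uracil. In ancient DNA, this very workflow erases 3′ C-to-T, despite the strand being copied first, while leaving the 5′ signal, yield, insert size and mapping rate looking normal. Whether museum insects behave the same way is unsettled. If they do, I would understate the damage and might credit a storage cabinet for an effect of my own preparation.

My usual quality checks cannot decide this, so the spare extract goes first. I will build one uracil-adaptor library and divide it immediately before digestion. One half gets UDG and APE 1, at 1 µL each per 50 µL PCR mix, for 15 minutes at 37°C. The other gets neither. I will amplify both with a uracil-tolerant polymerase, compare yields, sequence shallowly and plot substitutions from each end.

If both halves retain the signal equally, I can keep digestion. If neither shows it, I will inspect read trimming and compare a library made with a dSpacer adaptor, in which a stable baseless residue replaces the uracil near the first adaptor's 5′ end. If only the treated half loses signal, I will move to that adaptor and drop both enzymes.

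For that version I need a short, HPLC-purified, 5′-phosphorylated oligo, at 1 µL of 25 µM stock in a 25 µL ligation. Taq does the copying, and the uracil-tolerant PCR starts with five minutes at 72°C before denaturation. This keeps both ends' damage in ancient DNA, so it is the first thing to try on the bees. It also controls dimers less well at very low input, and single legs will give me little, so I would run a gel.

I will book the split-library run now and choose the preparation from its plots before sampling the collection.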